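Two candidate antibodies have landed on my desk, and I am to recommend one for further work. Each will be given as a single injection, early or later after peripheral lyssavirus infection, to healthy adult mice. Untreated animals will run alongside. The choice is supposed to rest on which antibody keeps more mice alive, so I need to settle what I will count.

Both candidates could look perfect on the day the last control dies and still differ in how many mice they save. In some lyssavirus infections, one dose can hold disease off while virus keeps multiplying where it was inoculated. The brain can then be overwhelmed two to three weeks after treatment, and stray deaths can come later still. Neither an intact immune system nor a clean early brain scan rules that out.

Lasting protection also happens, and reports from different labs conflict, so I cannot assume either outcome for these antibodies. I will log weights and signs for about 100 days, keeping each antibody and dosing time separate, and see whether survival falls after the controls are gone.

If a mouse sickens late, I will quantify viral RNA in its brain. The amount matters, because well animals can be weakly positive. A load in the range of the sick controls goes down as delayed disease.

My recommendation will go to the candidate with better survival at day 100, compared at matching dosing times.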